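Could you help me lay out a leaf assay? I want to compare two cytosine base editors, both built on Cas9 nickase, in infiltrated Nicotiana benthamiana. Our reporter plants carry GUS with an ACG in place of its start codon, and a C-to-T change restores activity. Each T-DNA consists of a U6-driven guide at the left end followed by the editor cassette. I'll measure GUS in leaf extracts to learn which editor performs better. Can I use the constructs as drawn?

Yes, use them as drawn. The position of U6 becomes an issue when it is added to a repair donor for Cas9 knock-in. In infiltrated N. benthamiana leaves, it raises knock-in signal from the donor's right end and gives no detectable gain from the left. Your constructs contain no donor. The editor changes a base directly, so there is no repair template to transcribe and no homology arm to protect. Your U6 simply makes the guide.

Run an ordinary editor comparison:

1. Keep the guide, backbone and editor promoter identical, and include the usual non-targeting guide control.
2. Adjust the Agrobacterium cultures to the same density and infiltrate reporter plants of the same age, distributing treatments evenly across leaf positions.
3. Harvest all treatments together, measure GUS per unit of protein and subtract the control background.
4. Repeat in three independent experiments, treating plants as the replicates within each.

Leave the guide cassette at the left end in both constructs, and choose the editor that restores more GUS activity.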